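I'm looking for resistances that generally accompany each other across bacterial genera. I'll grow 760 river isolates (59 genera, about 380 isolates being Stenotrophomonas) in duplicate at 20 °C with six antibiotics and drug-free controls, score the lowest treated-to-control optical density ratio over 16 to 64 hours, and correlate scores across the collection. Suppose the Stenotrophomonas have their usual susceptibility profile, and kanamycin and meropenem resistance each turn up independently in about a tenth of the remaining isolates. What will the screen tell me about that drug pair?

You'll get a strong positive correlation, but it won't mean these resistances generally travel together. Stenotrophomonas is typically intrinsically resistant to both drugs, through its L1 metallo-beta-lactamase for meropenem, and modifying enzymes and efflux for kanamycin. Could one genus skew things that much? Here it's half the collection, so about 380 isolates are doubly resistant. Among the other 380, I'd expect roughly 4 resistant to both, 68 to just one and 308 to neither. Treating scores as yes or no, that gives a pooled correlation around 0.8, despite independence everywhere else. I'd correlate within well-sampled genera and rerun without Stenotrophomonas, where the association should fall to about zero.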